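A total iron assay is meant to tell a chemist how much magnetic nanoparticle a fluid contains. After treatment with warm citric acid, however, much of the iron may be dissolved or in tiny fragments. These register equally well, so particle mass comes out too high. Measuring magnetization isolates the wanted part.

Physiologists meet a related difficulty with the sodium channel Nav1.9. The peak during a voltage step is taken as its brief resurgent current, yet may belong to a later current, probably from channels recovering and reopening. An early measurement window separates them. Both original methods are less selective than their labels imply.

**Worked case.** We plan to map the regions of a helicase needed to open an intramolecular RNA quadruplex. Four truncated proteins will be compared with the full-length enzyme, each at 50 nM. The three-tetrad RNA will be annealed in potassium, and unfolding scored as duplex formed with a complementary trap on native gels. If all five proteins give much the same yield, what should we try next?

Further deletions would rely on the same unselective reading. When a large unwanted contribution shares a signal, the wanted one can vanish with little effect on the sum. Here duplex is the total iron, and strands freed from intermolecular quadruplexes are the dissolved portion. They could supply all the product while the intramolecular form remains folded. We might then call a region dispensable for a reaction that none of the proteins performs.

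Borrowing the physiologist's early window would be unsafe, because speed alone does not identify the source of duplex. Separate the contributions by gel position instead. Run folded RNA, a duplex marker and a lithium-annealed sample, expecting the intramolecular form ahead of the duplex and the intermolecular form behind it. Divide each band by the sum of all species in its lane. Compare proteins by 1 − m(t)/m(0), where m is the intramolecular fraction, alongside trap alone. If even the full-length enzyme leaves m unchanged, report no detectable intramolecular unfolding and check activity on a two-tetrad quadruplex, again following its own band.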